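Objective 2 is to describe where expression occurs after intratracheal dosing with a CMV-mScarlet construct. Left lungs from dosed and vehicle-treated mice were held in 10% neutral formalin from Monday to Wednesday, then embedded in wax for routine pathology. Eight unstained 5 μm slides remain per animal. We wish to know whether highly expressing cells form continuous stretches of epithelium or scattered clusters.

One slide per animal will be examined without antibodies. Cells rich in mScarlet can stay visible even when embedding removes much of their fluorescence. Staining by default could turn an hour's task into two days, and heated retrieval could erase what survived.

Slides will be warmed to about 60°C until the wax just melts, cleared in two 3-minute xylene baths, and rehydrated in 95% ethanol, 75% ethanol and distilled water for 3 minutes each. We will apply aqueous antifade with DAPI and image immediately by widefield microscopy.

A single red exposure, just under saturation in the brightest cells, will serve both groups. Positive signal must fit cell boundaries and clearly exceed vehicle epithelium. Anything also glowing green will be treated as probable autofluorescence.

Because other laboratories report inconsistent survival, we will immunostain the adjacent slide from a known expressing lung. If staining fills the gaps between clusters, the direct images are missing cells. Blank slides, uncertain patterns and any count of dim cells will also go to immunostaining.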